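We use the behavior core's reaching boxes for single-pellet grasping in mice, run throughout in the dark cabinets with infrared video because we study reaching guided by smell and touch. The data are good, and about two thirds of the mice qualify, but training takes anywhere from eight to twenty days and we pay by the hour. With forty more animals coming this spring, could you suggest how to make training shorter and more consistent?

I'd move the early stages out of the paid boxes and standardize hunger, a common source of uneven training. Keep the darkness, since mice locate and grasp pellets well by smell and touch.

For five days beforehand, handle them daily and give the reward pellets in the home cage. Start approved food restriction early enough that each mouse is stable near 90% of baseline weight before its first session. Train at the same hour, ideally in their dark phase, and feed afterward.

Build a few cheap acrylic boxes with matching slots for a dark room of your own. Give two short habituation sessions, then offer a pile of pellets at the slot and quickly move it beyond tongue range. Start core sessions once a mouse makes 20 reaches in 20 minutes with about 70% paw preference. There, use single pellets in a fixed position offset opposite the preferred paw, stopping at 30 pellets or 20 minutes. If you lack space, a slotted home-cage feeder can teach the initial reach.

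Check your old records for the day by which eventual qualifiers were nearly all reaching, and make that a preset cutoff, since nonlearners may account for much of the bill. Try this on the first eight to ten mice, running boxes in parallel, before booking the rest.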